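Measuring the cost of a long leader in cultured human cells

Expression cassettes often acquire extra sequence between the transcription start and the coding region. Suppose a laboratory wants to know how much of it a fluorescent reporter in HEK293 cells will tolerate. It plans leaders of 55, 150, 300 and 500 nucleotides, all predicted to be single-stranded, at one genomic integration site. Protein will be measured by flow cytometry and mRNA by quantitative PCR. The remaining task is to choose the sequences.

An unfolded sequence is not necessarily an inert one. Software avoids base pairs by skewing composition, which can enrich short cytosine-rich motifs reported to inhibit initiation in yeast. A motif's expected count is approximately the length multiplied by the frequency of each of its bases. If all three positions of a motif use bases present at 30 percent, there will be one or two copies in 55 nucleotides and about thirteen in 500. Simply truncating one optimized leader therefore varies motif dose along with length, and cutting at the cap may alter recruitment too. In yeast, a roughly twofold cost can appear several times larger.

The first two steps give the main protection.

1. Ban known repressive motifs and upstream start codons from the entire leader, junctions included. In the absence of a list, ban consecutive cytosines, an untested rule that excludes both yeast motifs.

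2. Give all constructs the same start codon context and the same first 45 or so nucleotides, about the span of the initiation complex. Place extra length between these ends.

3. Repeatedly mutate the longest leader, keeping variants with less pairing and more varied short subsequences, until almost none of it pairs. Use a partition function that includes the coding region and 3ʹ UTR, and retest the shorter derivatives.

4. Chart motifs and composition across the series. Include adenine-rich tracts, whose mild stimulation could conceal a cost.

5. Design one length again from scratch. The two versions should be about as alike as shuffled copies, which may exceed 50 percent identity. Matching output argues against quirks, but not against shared design biases.

6. Put a 20-base-pair hairpin far from the cap in one control. Strong repression is expected if initiation requires scanning.

7. Establish where transcripts start, and calculate fluorescence per mRNA.

Neither the yeast motifs nor the twofold benchmark, which comes from a single reporter, can be assumed to apply in human cells. If the curve falls sharply, levels off or rises again, inspect the added segment and redesign it at the same length. An effect that disappears was due to sequence.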